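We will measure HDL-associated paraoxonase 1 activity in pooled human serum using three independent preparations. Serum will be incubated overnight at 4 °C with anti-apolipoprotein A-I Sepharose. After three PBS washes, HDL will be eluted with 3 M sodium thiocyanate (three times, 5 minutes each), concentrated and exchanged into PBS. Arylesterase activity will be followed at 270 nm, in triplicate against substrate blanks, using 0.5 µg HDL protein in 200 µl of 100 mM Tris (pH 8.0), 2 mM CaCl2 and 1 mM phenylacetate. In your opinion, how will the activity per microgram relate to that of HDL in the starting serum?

Paraoxonase 1 is anchored in HDL lipid, stabilized by apoA-I, and dependent on two bound calcium ions, one catalytic and one structural. Serum supplies calcium, so overnight capture in the cold should be gentle. Sepharose can retain some unrelated serum protein and shed antibody, which would dilute activity per microgram, but contaminants would have to make up half the eluate to halve it. A smaller contribution is more likely.

Thiocyanate is intended to break the antibody's grip, but at 3 M it is a strong chaotrope that also loosens protein folds and protein-lipid contacts. Exposure lasts up to 15 minutes during elution and continues through concentration until the buffer is exchanged. That is ample opportunity to disturb the enzyme, release its calcium and weaken its association with HDL. Removing the salt does not ensure refolding, so the protein could be recovered while much of its activity is lost.

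PBS compounds this. It supplies no calcium during washing or afterwards, just when the destabilized enzyme would need it to recover, and phosphate binds free calcium. The 2 mM CaCl2 in the assay can refill an empty catalytic site in an intact enzyme, but inactivation following loss of the structural calcium is poorly reversible. Tris at pH 8 and phenylacetate are suitable assay conditions, although substrate blanks cannot reveal earlier damage, and all three preparations would share it.

Activity per microgram will most likely be substantially lower than that of HDL in the starting serum, possibly close to the blank. The exact loss needs measurement, by comparing activity per amount of immunoblotted paraoxonase 1 in serum, unbound material and eluate. Treating serum with thiocyanate and exchanging it, alongside a PBS-only control, would identify the damaging step. For native activity, a better choice is apoB-depleted serum, or HDL separated by size exclusion in Tris-buffered saline with 1 to 2 mM calcium.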